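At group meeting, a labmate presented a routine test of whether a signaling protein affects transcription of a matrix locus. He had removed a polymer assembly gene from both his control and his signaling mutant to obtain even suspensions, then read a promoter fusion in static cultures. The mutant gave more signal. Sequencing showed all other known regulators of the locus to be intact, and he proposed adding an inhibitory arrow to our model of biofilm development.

The arrow is supported so far only in cells that cannot assemble the polymer. An assembly gene need not encode a regulator for its loss to change a promoter's response. When two mutations interact, putting one in both strains does not subtract its influence, and the apparent inhibition may shrink to almost nothing once matrix is made.

What is missing is the fusion in wild type and in the signaling mutant with assembly intact. He should run these beside his present pair in static culture, disperse the entire contents of each vessel, and verify that repeat samples agree. Stubborn clumps call for complete lysis and protein normalization throughout.

He can then show fold and absolute changes for both pairs, comparing the fold changes through the interaction term of a two-way ANOVA on logged activities. The arrow belongs in our model if the polymer-producing pair supports it. If the effect is restricted to assembly mutants, even after rebuilding them, he should label it that way and look at other matrix components.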